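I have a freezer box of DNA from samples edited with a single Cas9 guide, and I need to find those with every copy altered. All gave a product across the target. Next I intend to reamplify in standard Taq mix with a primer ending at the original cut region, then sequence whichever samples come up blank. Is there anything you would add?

Calibrate first, because small indels can still amplify at 1.5 mM MgCl₂, hiding the samples you want. Using wild type and known mutants, including one-base indels, test both an annealing gradient and 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂, keeping dNTPs fixed. Hotter annealing sometimes suffices at 16–30 cycles. A narrow window near 0.8–1.0 mM can suppress mutants through 40–45 cycles yet detect about 1% wild type. Experience differs between labs, so check with your own template mixtures. Screen once wild type amplifies in three repeats and mutants stay blank.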